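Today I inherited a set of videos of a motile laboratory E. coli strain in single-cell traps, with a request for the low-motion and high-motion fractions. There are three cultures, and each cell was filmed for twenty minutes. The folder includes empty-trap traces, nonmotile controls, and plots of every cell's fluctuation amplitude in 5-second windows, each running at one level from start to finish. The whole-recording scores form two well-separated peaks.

My first question is whether one score can stand for one cell. It cannot when trapped swimmers alternate between vigorous motion and long slow spells, because the lower peak then collects cells that were only temporarily quiet. Here the windowed plots already settle that. Every cell holds its level for twenty minutes, so the cells that spend time slow are the same cells that stay slow. Whole-recording scores are adequate.

I will use each trace's intensity SD divided by the empty-trap SD, fit two Gaussians to those scores, and take the weights as the two fractions. After checking the fitted curves against the histogram, I will resample cultures and cells within cultures for confidence intervals.

All cells stay in the denominator, and I will note how many in the lower group are indistinguishable from the nonmotile controls. My summary will give the recording length and trap geometry. It will describe motion under confinement, since these ratios are not calibrated swimming speeds.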